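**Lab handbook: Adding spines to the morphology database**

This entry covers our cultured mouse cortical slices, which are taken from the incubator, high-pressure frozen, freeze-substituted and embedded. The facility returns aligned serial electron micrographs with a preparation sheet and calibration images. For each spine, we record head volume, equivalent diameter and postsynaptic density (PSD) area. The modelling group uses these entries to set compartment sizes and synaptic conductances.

1. **Read the preparation sheet.** Processing determines whether sizes need adjustment. In slices fixed by aldehyde immersion and conventionally dehydrated, heads can become much smaller while PSDs are unaffected. Such material needs structure-specific calibration, beginning with ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Our cultures are frozen directly, so that cause is absent and ordinary measurement is appropriate.

2. **Confirm pixel size and section thickness.** Errors in either carry through to every volume and PSD area.

3. **Inspect preservation.** Exclude regions with ice damage, folds or missing sections, because their outlines are unreliable.

4. **Sample spines at random.** Look for a PSD facing a vesicle-filled bouton and a head without mitochondria. Follow each head through the series, since a single section may only graze it.

5. **Calculate head size.** Add the traced cross-sectional areas and multiply by section thickness to obtain volume V. The equivalent diameter is (6V/π)^(1/3). Use a consistent boundary with the neck so that different tracers agree.

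6. **Calculate PSD area.** For synapses cut transversely, add the curved PSD lengths and multiply by section thickness. Straight lines would underestimate curved synapses.

7. **Enter the values without rescaling.** Frozen tissue is already the standard that shrinkage corrections try to recover. Applying the volume factor here would make a given calcium influx produce only about 55% of the proper concentration change.

8. **Record the culture and preparation with each entry.** These dimensions describe cultured slices, which only approximate intact brain. The record also prevents accidental pooling with chemically fixed samples. If such samples are added later, check their heads and PSDs separately against matched frozen tissue, because published findings on shrinkage are mixed and the starting factors may not transfer.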